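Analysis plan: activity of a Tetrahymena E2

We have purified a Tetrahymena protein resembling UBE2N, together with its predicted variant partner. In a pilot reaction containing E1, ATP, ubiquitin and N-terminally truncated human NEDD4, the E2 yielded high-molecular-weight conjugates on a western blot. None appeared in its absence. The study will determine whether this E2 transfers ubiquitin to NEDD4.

The primary comparison will be wild-type against catalytically dead E2. The pilot cannot settle the question, because withdrawing an E2 removes any noncatalytic effect too, and an unchargeable E2 can support conjugate formation by a truncated HECT ligase. Support for that behaviour is slight and may not extend to NEDD4, so we will test it directly.

1. We will substitute alanine for the active-site cysteine, since serine could still be loaded. Both proteins will undergo identical purification and a folding check.

2. Charging reactions will contain 2.5 µM E2, 300 nM E1, 20 µM ubiquitin and 5 mM ATP in buffer with magnesium, for at most ten minutes at room temperature. NEDD4 and the partner will be excluded to preserve the intermediate. A positive result is a species about 8.5 kDa above the E2, present only under nonreducing conditions. The mutant must be negative.

3. Ligase reactions will compare equimolar wild type and mutant, with single omissions of E1, E2, NEDD4 and ATP. Reduced samples will be probed for ubiquitin. If space is short, the mutant takes priority over additional omissions.

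4. Both forms will also be assayed with a compatible RING ligase, if obtainable, because its products depend on E2 catalysis.

5. All ligase assays will be performed with and without the partner. It generally enables K63-linked chains, but findings are not uniform. No condition will be scored inactive until examined for monoubiquitination and unanchored chains, including di-ubiquitin near 17 kDa.

We will conclude transfer only if a thioester forms and the NEDD4 conjugates depend on the cysteine. Conjugates with the mutant will make the assay inconclusive, without implying that the wild type is inactive. We will then shorten incubations, lower concentrations, use full-length NEDD4, or monitor discharge from isolated, charged E2 onto NEDD4 in the absence of E1.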